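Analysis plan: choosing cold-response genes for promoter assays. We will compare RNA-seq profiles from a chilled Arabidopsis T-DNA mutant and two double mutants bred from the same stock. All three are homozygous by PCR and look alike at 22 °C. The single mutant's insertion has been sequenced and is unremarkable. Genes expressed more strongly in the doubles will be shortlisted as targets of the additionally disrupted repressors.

Before ranking genes, we will assemble the shared insertion locus from long reads separately for all three lines, using the experimental seed batches. One stock can pass different adjacent rearrangements to its descendants without altering PCR bands or warm-grown appearance, so the existing sequence cannot clear the doubles. Duplicated neighbours could then pass for derepressed targets.

We will plot depth, divided by the genome-wide median, across several hundred kilobases on each side. Blocks near 1.5 or 2 will indicate heterozygous or homozygous duplication. Affected genotypes will be rebuilt with an independent allele before shortlisting.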